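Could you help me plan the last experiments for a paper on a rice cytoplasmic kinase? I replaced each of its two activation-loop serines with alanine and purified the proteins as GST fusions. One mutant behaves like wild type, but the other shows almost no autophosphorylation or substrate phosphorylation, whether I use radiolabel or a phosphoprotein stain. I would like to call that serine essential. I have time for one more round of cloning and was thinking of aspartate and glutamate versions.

Spend that cloning round on MBP versions, then purify wild type, the affected mutant and a kinase-dead control with both tags in parallel. A mutant that looks dead on GST can work on MBP, even when wild type and a neighboring mutant work on either. Your two detection methods share one construct, and acidic substitutions could disrupt the loop themselves. Nobody knows how common tag dependence is, so test it.

1. Cleave and remove the tag from some of each preparation, bearing in mind that differences acquired during expression may remain.
2. Assay both activities in every format, at equal molar kinase and in the linear range.
3. Calculate (mutant rate − dead rate) / (wild-type rate − dead rate), and compare format differences with the scatter among independent preparations.
4. Write "required in vitro" only if every format stays near zero. If they conflict, report construct dependence and examine stability, aggregation and loop phosphorylation.

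Follow up with native-promoter complementation of null rice, beside a wild-type rescue at comparable protein levels. Until the new proteins are tested, keep the claim provisional and name GST in it.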